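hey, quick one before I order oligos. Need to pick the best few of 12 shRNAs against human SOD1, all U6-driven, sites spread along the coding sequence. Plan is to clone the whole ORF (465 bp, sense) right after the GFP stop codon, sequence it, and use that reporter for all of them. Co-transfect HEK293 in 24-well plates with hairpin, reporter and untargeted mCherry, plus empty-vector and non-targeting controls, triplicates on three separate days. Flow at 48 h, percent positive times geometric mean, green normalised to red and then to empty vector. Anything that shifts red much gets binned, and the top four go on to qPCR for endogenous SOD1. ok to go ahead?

Once transfected, a cell will make one transcript containing GFP, a stop codon and the SOD1 sequence. Ribosomes leave at that stop, so the insert acts as a 3′ untranslated region and should produce neither a fusion protein nor extra SOD1. A loaded guide can still cleave its site there and destabilise the whole message. The sense orientation is correct, and all twelve sites are present. Nonsense-mediated decay is unlikely to matter in a standard vector without a downstream intron, and any baseline effect of the insert is shared with the controls.

Timing could hide knockdown because GFP is stable, and some will accumulate before the hairpins are processed. However, the plasmids arrive together, so there is no large pre-existing pool to clear. By 48 hours, strong and weak hairpins should be distinguishable, even if the differences are somewhat compressed.

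The same cell will also begin losing its own SOD1, raising the possibility of oxidative stress. That protein is fairly long-lived, so severe depletion within two days is unlikely. Heavy U6 expression could separately burden the small-RNA machinery or depress expression generally. The non-targeting control and the exclusion of hairpins that shift mCherry provide reasonable protection against mistaking such effects for silencing.

At the cytometer, strongly silenced cells may fall below the green gate, so the mean of positive cells alone would understate knockdown. Multiplying by percent positive captures much of that loss, and red normalisation accounts for delivery. Finally, a site may be more accessible in this untranslated setting than in the native message, but qPCR of endogenous SOD1 directly tests the four finalists for that weakness.

Go ahead and order the oligos as planned. I am fairly confident that this will give a useful shortlist, with only a modest risk of misordering hairpins of similar strength.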